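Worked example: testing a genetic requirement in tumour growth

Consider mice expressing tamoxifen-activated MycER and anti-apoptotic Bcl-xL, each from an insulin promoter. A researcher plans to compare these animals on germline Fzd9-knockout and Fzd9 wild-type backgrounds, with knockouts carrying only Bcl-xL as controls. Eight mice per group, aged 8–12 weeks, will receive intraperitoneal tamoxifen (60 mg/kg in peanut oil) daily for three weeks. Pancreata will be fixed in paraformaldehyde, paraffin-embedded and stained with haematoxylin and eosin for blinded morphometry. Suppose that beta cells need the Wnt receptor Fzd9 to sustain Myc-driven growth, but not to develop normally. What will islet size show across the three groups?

The prediction rests on Myc being switched on comparably in both MycER groups. Tamoxifen is converted to metabolites that activate the modified oestrogen receptor domain, and daily dosing at this level should maintain that activity. Bcl-xL blocks the apoptosis that Myc would otherwise provoke, allowing proliferation to accumulate as islet mass.

One concern is that losing Fzd9 could lower MycER expression or stability, mimicking a growth requirement. That would take a substantial loss of active protein. However, the transgene runs from an insulin promoter, your premise is that these beta cells develop normally, and there is no particular reason for this receptor to control the fusion protein's stability. I think it unlikely, and staining spare sections for nuclear MycER would check it.

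The treatment also has effects of its own. Tamoxifen acts on endogenous oestrogen receptors and can alter metabolism and beta-cell proliferation, while repeated oil injections can inflame the peritoneum around the pancreas. All three groups receive both, though, and these effects should be small beside the severalfold expansion expected from three weeks of Myc activity. Likewise, fixation and paraffin embedding shrink tissue modestly and similarly across groups, so they could neither create nor erase such a difference.

You should therefore see greatly enlarged, often merging islets in the Fzd9 wild-type MycER/Bcl-xL mice. The Fzd9-knockout MycER/Bcl-xL mice should have much smaller, discrete islets, close to those of the Bcl-xL-only knockout controls, which should look essentially normal. Because the proposed requirement is for sustaining growth, an early burst of proliferation may leave the MycER knockouts somewhat above the controls, but well below the wild types.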